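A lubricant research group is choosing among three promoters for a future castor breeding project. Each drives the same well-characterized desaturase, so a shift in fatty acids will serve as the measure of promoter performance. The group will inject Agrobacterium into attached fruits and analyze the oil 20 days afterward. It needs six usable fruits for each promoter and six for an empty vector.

The usual instinct is to inject as soon as endosperm appears, giving each promoter the longest time to act, but seeds that young rarely live to be analyzed.

**1. At what age should the group inject, and why?**

It should aim for about 40 days after pollination. Treatment at 20–30 days causes almost complete abortion before harvest, possibly because the endosperm is still dividing. At 50 days more seeds persist, but they are starting to dry and have little oil left to make. At 40 days oil is forming fastest and a workable share survives.

The evidence behind this age is limited, and cultivar and temperature can move it. If in doubt, the group should test 35, 40 and 45 days and take the earliest that yields enough expressing seeds after the full 20 days. First-week counts will be too hopeful.

**2. How many fruits are required?**

Even careful injection at the right age costs 50–60% of fruits. The number to treat equals the number needed divided by the product of the surviving and expressing fractions. Assuming 40% survive and, purely for planning, three quarters of those express, each construct needs 6 ÷ (0.4 × 0.75) = 20 fruits, or 80 altogether.

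**3. How is the work carried out and interpreted?**

Label flowers at pollination. Near day 40, cut open spares to confirm distinct, oil-accumulating endosperm that has not begun drying. Culture a strain such as AGL1 to an optical density of 0.2, spin it down, and resuspend in the same volume of MS medium with 30 g/L sucrose and 100 µM acetosyringone. Push a 0.33 mm needle through the fruit wall into the endosperm, make a second opening in the seed for pressure relief, and infiltrate about 300 µL. These are workable settings that may not be the best.

Log abortions periodically, collect survivors after 20 days, and confirm expression. Compare their fatty acids with empty-vector seeds treated at the same age, remembering that earlier oil dilutes every shift. Compare losses too, since uneven survival could distort the promoter ranking.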